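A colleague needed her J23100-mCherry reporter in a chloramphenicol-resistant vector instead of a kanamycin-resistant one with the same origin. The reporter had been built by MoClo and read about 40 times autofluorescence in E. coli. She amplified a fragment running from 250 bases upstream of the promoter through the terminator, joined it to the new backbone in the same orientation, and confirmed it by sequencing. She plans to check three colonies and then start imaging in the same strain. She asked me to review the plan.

First compare the DNA immediately upstream of the promoter in the old and new plasmids. Here it is identical for 250 bases, because her fragment carried the original fusion site and its surroundings along with the reporter.

Moving a short promoter causes trouble when the move puts different bases just ahead of the -35 box, where RNA polymerase also makes contact. A different four-base scar at that position can shift expression tenfold or more, even though the promoter, ribosome binding site and gene are unchanged. Had she reassembled the bare promoter behind another fusion site, she would have needed to allow for that loss and perhaps screen random spacers to restore her original level.

Her new junction lies far outside the region that polymerase contacts at this promoter, and the origin and host are the same. She can reasonably expect similar brightness, and a spacer library would add work for no benefit. She should measure her three colonies beside the old strain, as after any subcloning, and go ahead with imaging.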